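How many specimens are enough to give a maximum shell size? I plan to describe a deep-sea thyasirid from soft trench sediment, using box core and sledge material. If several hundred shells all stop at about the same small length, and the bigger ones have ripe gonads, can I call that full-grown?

Such collections arise when a species is tiny, but also when the gear misses its larger, differently shaped individuals, as can happen with trench thyasirids. No specimen count removes a shared bias, and ripe bivalves can keep growing.

Before settling the diagnosis, look through any available deep-digging, sediment-rich trawl samples, including shells sorted as relatives, and compare the largest by gear. Trawls can recover the missing sizes, though evidence of their advantage is slim. If you have none, publish anyway, giving size and shape for the material examined and calling the full-grown condition unconfirmed.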